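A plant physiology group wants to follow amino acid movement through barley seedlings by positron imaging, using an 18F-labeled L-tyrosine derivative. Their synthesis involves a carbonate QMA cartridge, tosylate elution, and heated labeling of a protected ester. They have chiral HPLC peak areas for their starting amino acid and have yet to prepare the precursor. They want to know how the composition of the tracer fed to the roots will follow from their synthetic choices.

Begin with the measurement. Peak areas S and R give the enantiomeric excess, ee = 100 × (S − R)/(S + R).

Base removes the ester's alpha proton to form a planar enolate, which can regain a proton on either face. In a simple model with constant base concentration B and deprotonation rate constant k, each enantiomer converts to the other with rate constant kB/2. The difference S − R then decays while the sum stays fixed, so after heating for time t, ee = initial ee × exp(−kBt).

It is tempting to assume that a neutral eluent makes B zero. However, the exchange that releases fluoride also releases basic anions, and conditioning with bicarbonate makes the eluate more basic still. For an N-Boc methyl ester, the exponent remains large enough to erase most of the ee with either tosylate or hydroxide.

The stronger lever is k, which depends on protection. A tert-butyl ester probably shields the proton, so its N-Boc derivative keeps most of its ee. Trityl adds bulk and should acidify the proton less, allowing almost complete retention even with hydroxide.

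The procedure follows in that order:

1. Prepare the N-trityl tert-butyl ester. Verify that a racemate resolves, then measure the precursor's ee.
2. Pass 2 mL of water, and no bicarbonate, through a 46 mg carbonate cartridge.
3. Capture the fluoride, wash with 0.5 mL of anhydrous methanol, and elute using 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
4. Remove solvent under reduced pressure and argon at 60 °C for 5 minutes.
5. Heat with precursor in 0.5 mL of anhydrous acetonitrile, initially for 5 minutes at 85 °C.
6. Measure product ee. If the esters overlap, hydrolyze for 10 minutes in 6 M HCl at 120 °C, neutralize, and analyze on a teicoplanin column alongside a hydrolyzed control of known ee.

The model is only a guide. The protecting group ranking rests on sparse evidence, and the conditioning advice rests on aqueous pH. Let the measured loss decide, and reconsider protection first if it is large.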